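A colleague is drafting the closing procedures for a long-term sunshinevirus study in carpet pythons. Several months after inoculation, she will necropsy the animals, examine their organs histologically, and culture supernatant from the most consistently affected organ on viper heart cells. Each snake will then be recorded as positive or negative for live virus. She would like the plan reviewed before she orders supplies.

The natural first choice is to culture wherever the damage is, and here that will lead her to the brain. In carpet pythons infected for months, however, the brain shows the most consistent lesions while yielding no virus in routine culture. She could carry out every step perfectly and still record infected snakes as negative. I recommend the following revisions.

First, and above all, she should stop letting the lesions choose the culture specimen. At necropsy she should submit liver and kidney, together or individually, because these often yield virus in inoculated pythons. This tissue pattern is established for one laboratory isolate on viper heart cells, about 4–12 months into infection, which fits her type of study.

Second, she should sample the animals while they are alive. Each week, an oral-cloacal swab goes into 3 mL of sterile phosphate-buffered saline and is tested by quantitative PCR (qPCR). Fluid from high-load swabs is passed through a 0.45 µm filter to limit contamination and then cultured. Such swabs yield virus within roughly the first eight months, sometimes from snakes whose tissues later yield none. Whether selection and filtering outperform simpler handling has not been tested. If any animal acquired its infection from a cage mate, she must swab it, since liver and kidney can fail after infection by contact.

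Third, she should still collect the brain. It remains the right organ for histology, and portions should be kept for qPCR and viral staining, because failure to grow virus from it does not show that none is present.

Finally, her results sheet should list which specimens yielded virus and when. Even the better tissues miss some infections, so a negative culture must never be entered as "uninfected".

I would approve the plan once swabs, liver and kidney replace brain as the culture specimens.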